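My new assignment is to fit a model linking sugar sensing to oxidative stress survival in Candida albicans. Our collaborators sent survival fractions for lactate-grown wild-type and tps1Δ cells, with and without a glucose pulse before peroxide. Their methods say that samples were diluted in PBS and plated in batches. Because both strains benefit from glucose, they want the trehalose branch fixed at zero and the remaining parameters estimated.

Every other parameter would inherit that zero, so I need to know what those fractions measure. The mutant can die within 20 minutes in PBS, apparently from hypoosmotic shock. Writing d for the fraction surviving dilution, I have:

Observed survival = real survival × d(stressed) / d(unstressed).

If glucose changes that last ratio, my model will mistake handling losses for biology. I can't separate the two from these data, and there is no established correction factor.

I'll ask them to hold each strain and treatment in PBS, medium and 1 M sorbitol for their longest batch delay, then divide the counts by those from medium. If sorbitol holds up, I need fresh survival data using it throughout, with matched prototrophs. The mutant needs a lower peroxide dose, identical with and without glucose. I also want trehalose measured before and after peroxide, since accumulation may appear only under stress.

Together, those assay changes can turn apparent protection of the mutant into harm, though the diluent's own share is uncertain. Meanwhile, the trehalose branch stays in the model.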